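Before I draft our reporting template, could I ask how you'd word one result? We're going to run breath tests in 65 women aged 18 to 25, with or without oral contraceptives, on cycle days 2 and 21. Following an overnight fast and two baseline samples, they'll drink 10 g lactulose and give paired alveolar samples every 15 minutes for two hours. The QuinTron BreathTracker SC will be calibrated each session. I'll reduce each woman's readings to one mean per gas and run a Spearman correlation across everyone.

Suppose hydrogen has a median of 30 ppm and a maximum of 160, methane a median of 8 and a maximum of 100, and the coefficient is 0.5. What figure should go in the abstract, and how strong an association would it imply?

I'd put Spearman's rho = 0.50 in the abstract and call it a moderate positive association. With 65 women, the 95% confidence interval is roughly 0.29 to 0.67, and p is below 0.001.

Those maxima do make me pause, since 160 and 100 ppm are far above the medians. Could a few women who are high on both gases be producing the correlation? With Pearson's coefficient they could, but Spearman uses ranks, so the woman at 160 ppm simply gets rank 65, exactly as she would if she were barely above the runner-up. Suppose three women took the top three ranks for both gases and the other 62 showed no relationship at all. That would give a coefficient of only about 0.13. To reach 0.5, the tendency has to run through much more of the group, so I see no reason to discount the figure or drop the high readings.

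You've also reduced each woman to one pair of values, so 65 is the right sample size, and the repeated breath samples aren't inflating the precision. The result describes differences between women: those with higher average hydrogen tend to have higher average methane, with plenty of individual scatter.

For the template, I'd write: "Mean breath hydrogen and methane concentrations during lactulose testing were moderately positively correlated (Spearman's rho = 0.50, approximate 95% CI 0.29 to 0.67, p < 0.001, n = 65)."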